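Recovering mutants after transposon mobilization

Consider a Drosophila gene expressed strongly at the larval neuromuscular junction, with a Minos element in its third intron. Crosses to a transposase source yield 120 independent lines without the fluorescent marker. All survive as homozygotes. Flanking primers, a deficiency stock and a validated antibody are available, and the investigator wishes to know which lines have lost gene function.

Begin by staining junctions from all 120 lines beside positive and null controls. Selecting by PCR size can discard useful mutants, because a small or distant lesion may eliminate detectable protein despite complete excision and intact exons. Cross reproducibly dim lines to the deficiency, and retain those that fail to complement. Only then sequence the entire locus, introns included, against the parental chromosome. Any line used as a control must also stain normally. Just one characterized allele supports this caution; comparing your stains with your gels will reveal any similar cases.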